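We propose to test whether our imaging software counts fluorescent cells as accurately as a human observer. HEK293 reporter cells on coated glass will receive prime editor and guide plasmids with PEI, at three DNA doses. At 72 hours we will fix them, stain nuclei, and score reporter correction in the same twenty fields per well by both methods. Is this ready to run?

Review. A treatment that stresses the very cells being counted raises the question of whether their neighbours will overgrow them. That matters when PEI-transfected HEK293 pools are passaged: the prime-edited fraction falls after about three days, probably because the most heavily dosed cells die or lag, and an early count overstates the lasting yield.

For that to mislead, however, cells must go on growing between the count and the use made of it. These are fixed, and both methods examine identical fields. Any earlier losses affect the two scores equally, and nothing is being claimed about a later culture. There is no reason to add a time course, a competition assay or a selectable editor. Go ahead with PEI and the single 72-hour endpoint.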